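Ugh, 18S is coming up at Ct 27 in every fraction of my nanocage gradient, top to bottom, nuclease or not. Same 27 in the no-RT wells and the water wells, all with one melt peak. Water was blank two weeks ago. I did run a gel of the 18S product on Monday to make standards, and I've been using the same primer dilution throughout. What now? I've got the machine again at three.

That's almost certainly 18S amplicon carried over from Monday's gel, and the primer dilution is the first suspect, followed by the water and master mix. An identical Ct everywhere points to a shared reagent, so this run says nothing about nuclease protection.

Before three, wipe a bench away from the gel area with fresh 10% bleach, leave it ten minutes and rinse. Use a clean coat, filter tips and pipettes that have never handled PCR product. Open new water and mix, and dilute primers afresh from stock.

Run triplicate water wells with everything new, then three sets swapping in the old primers, water or mix individually. Add a few fractions with their no-RT controls using the new reagents, plus cellular cDNA as a positive. Leave Monday's standards closed.

If the new blanks are negative or above about 35, bin whichever reagent brings back the 27 and rerun the gradient. If only the fractions and no-RTs stay at 27, redo the RT with fresh reagents, and re-extract if that fails. If even the new blanks hit 27, suspect the primer stock and order a pair outside the old amplicon.

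A dUTP/UNG mix will help prevent a repeat, though it won't remove existing product made without dUTP.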